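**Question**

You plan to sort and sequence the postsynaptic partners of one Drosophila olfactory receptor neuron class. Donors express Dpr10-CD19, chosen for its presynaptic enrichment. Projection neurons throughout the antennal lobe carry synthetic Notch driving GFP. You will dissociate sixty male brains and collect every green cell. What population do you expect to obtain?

**Model answer**

The ligand was chosen on an indirect sign, which can look satisfactory even when the required outcome fails. Similarly, an additive can stop light scattering from rising in a thawed protein sample while rescuing almost none of the protein.

Here enrichment is the sign, and exclusive labelling of partners is the outcome. I would expect partners, possibly mixed with an unknown share of neurons from other glomeruli. Their transcripts would be wrongly assigned to partners, and dissociation would destroy the anatomy that reveals the mistake.

Dpr10 and neurexin fusions can both label non-partners despite good localisation, probably because residual ligand acts at nonsynaptic contacts. As laboratories' experiences are mixed, I would check intact brains first, testing synaptobrevin and syndecan fusions alongside. With a membrane-bound reporter, I would count labelled uniglomerular neurons innervating non-donor glomeruli. I would sort only with a ligand that labels the expected cells and gives no more mismatches than driverless controls.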